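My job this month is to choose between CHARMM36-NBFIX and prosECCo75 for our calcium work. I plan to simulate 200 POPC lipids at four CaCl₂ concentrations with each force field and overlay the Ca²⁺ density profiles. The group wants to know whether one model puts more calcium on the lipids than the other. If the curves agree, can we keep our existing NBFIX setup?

Agreement between those curves won't answer the question. On POPC, the two models produce similar calcium profiles even though NBFIX binds far fewer ions, so my main measurement has to be a count of direct contacts.

In each equilibrated frame, I'll select every Ca²⁺ within 0.325 nm of any phosphate or carbonyl oxygen. That distance is the first minimum of the radial distribution function. An ion touching several oxygens counts once. I'll average over frames, divide by 200, and plot the result against the calcium concentration in water far from the bilayer. The amount of salt I add is the wrong horizontal axis, because binding removes ions from solution.

A flat count could just mean stuck ions, so I need to see them attach and leave repeatedly. I'll also run each model without salt and compare the calcium-induced change in the headgroup α C–H order parameter with NMR at the same bulk concentration. NBFIX responds too weakly there, while prosECCo75 comes closer.

My recommendation to the group will rest on bound ions per lipid.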